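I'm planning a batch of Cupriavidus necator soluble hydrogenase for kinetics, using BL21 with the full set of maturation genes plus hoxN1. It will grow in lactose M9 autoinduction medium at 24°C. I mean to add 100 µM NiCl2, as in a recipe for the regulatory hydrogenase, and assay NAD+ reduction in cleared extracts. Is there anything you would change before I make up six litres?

I'd change the nickel. With HoxN1, expect 100 µM to cost you substantial activity, whereas 1 µM is sufficient for your enzyme in this medium. The IPTG-induced regulatory enzyme does gain up to 100 µM, on limited replication, but findings vary between labs and nobody knows why.

Before committing six litres, grow small triplicates at 0, 1, 25, 100 and 500 µM, and compare specific activity and final optical density. Make the batch at 1 µM unless activity keeps increasing. In that case, use the lowest dose that reaches full activity while growing acceptably.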